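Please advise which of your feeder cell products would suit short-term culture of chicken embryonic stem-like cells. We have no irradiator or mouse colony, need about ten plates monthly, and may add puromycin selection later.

I don't sell products, but I'd start with STO cells, which are cheap, need no irradiator or mice and have a long record with chicken ES cells. The choice matters most if you derive cultures in FGF2 with WNT inhibitors, where blastoderm cells form colonies well on STO but mostly differentiate on primary mouse embryonic fibroblasts. This may not hold in other media. Expand STO in DMEM with 10% fetal bovine serum, inactivate with 10 µg/mL mitomycin C for two hours, wash thoroughly and freeze aliquots.

Standard STO and SNL cells aren't puromycin resistant, so selection needs a resistant STO derivative or DR4 fibroblasts. DR4 cells come frozen and inactivated from suppliers such as Thermo Fisher and Applied StemCell, and resist puromycin, G418, hygromycin and 6-thioguanine. Either irradiated or mitomycin-treated cells will do, but check the listing, as untreated cells are sold too. Inactivated CF-1 fibroblasts are cheaper, though puromycin will kill them. Both DR4 and CF-1 are primary cells, so compare them with STO in your medium before committing.

Start at about 30,000 viable cells per cm² on 0.1% gelatin, plate a day ahead and use within a week. That is roughly 1.7 million cells per six-well plate or 10 cm dish, so budget about 20 million a month. Choose vials you can use in one thaw, and store them in liquid nitrogen.

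Test one lot with your chicken cells, then reserve six months' supply. Before selecting, run a puromycin kill curve from about 0.25 to 2 µg/mL, with feeder-only wells alongside to confirm that they tolerate your dose.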